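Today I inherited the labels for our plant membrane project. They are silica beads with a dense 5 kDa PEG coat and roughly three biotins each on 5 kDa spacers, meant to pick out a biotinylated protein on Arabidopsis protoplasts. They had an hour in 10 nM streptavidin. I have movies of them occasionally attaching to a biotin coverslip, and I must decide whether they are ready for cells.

Spacer and coat are both 5 kDa, which worries me. Nothing lifts those few biotins clear of the brush. On gold, that arrangement can drag association down to 10²–10³ M⁻¹s⁻¹. Borrowing the faster value, occupancy is 1 − exp(−10³ × 10⁻⁸ × 3,600), under 4%. Nine beads in ten could be bare, however large the protein excess. Silica may differ, so I need to measure it.

Above all, I should remake them with a 3 kDa coat and keep the long spacer. I'll feed old and new beads slowly into stirred streptavidin at 10, 100 and 1,000 nM, going higher until the new ones level off. That plateau becomes my standard.

After washing and matching bead concentrations, I'll compare initial attachment rates, subtracting blocked controls and checking that delivery to the glass isn't limiting. If attachment scales with protein count, mean loading m is at most three times the rate relative to the standard, and the bare fraction is exp(−m). The protoplasts can wait until I have that number.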